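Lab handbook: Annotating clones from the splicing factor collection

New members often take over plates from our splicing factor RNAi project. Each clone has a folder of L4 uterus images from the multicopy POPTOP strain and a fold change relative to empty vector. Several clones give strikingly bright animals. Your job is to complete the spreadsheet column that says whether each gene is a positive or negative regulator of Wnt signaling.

1. Enter only "up" or "down" initially. Uterine POPTOP can increase with nuclear POP-1, so even losing the activator LIT-1 can double or triple it.
2. Check this with a temperature-sensitive lit-1 mutant warmed for the final day, because other groups' experience is mixed.
3. Image uterine GFP::POP-1, because failed export can resemble stronger signaling.
4. Feed mothers and count their progeny's seam cells, because fate provides independent evidence. Normal is 16 per side.
5. Annotate only corroborated genes. Extra nuclear POP-1 plus missing seam cells suggests a positive regulator despite the brightness.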